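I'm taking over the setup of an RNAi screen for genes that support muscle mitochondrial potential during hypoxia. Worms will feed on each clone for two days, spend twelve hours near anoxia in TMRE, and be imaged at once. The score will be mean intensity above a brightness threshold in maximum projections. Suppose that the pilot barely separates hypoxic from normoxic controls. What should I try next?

Before lengthening the exposure, I should consider that this score selects the brightest things in the image. Whenever a treatment dims the real target while producing other bright objects, such a score discards the evidence and measures the intruders.

Hypoxic worm muscle has such objects. Mitochondrial protein aggregates form even in wild types, and TMRE stains them, by an unknown mechanism. Projection and thresholding both favour these puncta, so my hypoxic scores would probably run high. I could miss depolarizing clones, or rank clones by their aggregation.

I'll therefore reanalyse the pilot first, provided the stacks are unsaturated and resolve the spots. I'll measure single slices, with a permissive mitochondrial mask, preferably from a potential-independent marker. Using one fixed detector, I'll find the puncta, dilate them by about one resolution width and exclude them. Each worm gets the median of what remains, normalized to same-day normoxic controls. If puncta were the trouble, separation should improve, and FCCP should collapse that retained signal. The projections will serve only for counting puncta, which becomes a second score for every clone.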